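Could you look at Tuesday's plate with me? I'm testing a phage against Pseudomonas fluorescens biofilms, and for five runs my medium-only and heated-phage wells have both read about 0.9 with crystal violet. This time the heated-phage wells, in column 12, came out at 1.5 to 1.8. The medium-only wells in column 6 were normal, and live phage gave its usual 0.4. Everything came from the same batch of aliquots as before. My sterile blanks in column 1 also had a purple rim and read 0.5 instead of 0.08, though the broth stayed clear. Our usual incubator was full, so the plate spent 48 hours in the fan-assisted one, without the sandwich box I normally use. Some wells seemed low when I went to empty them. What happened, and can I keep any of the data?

This looks like evaporation. Columns 1 and 12 are on the edge, where a fan dries an unboxed plate fastest. Dried medium holds crystal violet, explaining the rims in your clear blanks, and concentrated broth and stranded cells would inflate column 12 further. Check whether the low wells were around the perimeter, and whether rows A and H read high too.

Keep the interior live-phage and medium-only readings as supporting data if their volumes were normal, but exclude all outer wells and don't subtract the 0.5 blank. Without a valid heated control, this shouldn't count as a full replicate. Your five earlier runs stand.

For the repeat:

1. Use the sandwich box with damp paper towel, preferably in your usual incubator.
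2. Fill the perimeter with 200 µL of sterile water per well, and spread all treatments and blanks across the inner 60 wells.
3. Weigh the plate before and after incubation, and note any low wells before emptying.

Heated phage should return to about 0.9 and blanks to 0.08. If heated phage stays high in interior wells, streak that aliquot for contamination and heat a fresh one.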